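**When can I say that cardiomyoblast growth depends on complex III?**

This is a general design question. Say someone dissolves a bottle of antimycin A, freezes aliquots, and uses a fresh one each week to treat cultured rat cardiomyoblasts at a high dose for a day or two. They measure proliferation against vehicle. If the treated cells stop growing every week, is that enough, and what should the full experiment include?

**Best answer**

Every one of those aliquots comes from the same bottle, so the weekly repeats test a single lot. That isn't enough. In rat H9c2 cardiomyoblasts, 50 µM antimycin A over 24 to 48 hours shuts down DNA synthesis with some lots and leaves proliferation largely intact with others. A consistent arrest from one bottle does not show that complex III is responsible.

The full experiment goes like this:

1. Obtain several lots from different suppliers. This is the step that matters most.
2. Reserve one batch of fetal bovine serum. There is limited evidence that serum batch changes growth under the drug too.
3. Plate 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% of that serum, allowing wells for each readout.
4. A day later, measure the baseline. Assign four wells apiece to DMSO, to 10 µM rotenone as an arrest control, and to each lot at 50 µM.
5. After 24 and 48 hours, measure MTT. In parallel wells, count DAPI-stained nuclei and label with 10 µM BrdU for the last 30 minutes, because MTT responds to metabolism and cell mass as well as number.
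6. When assessing death, stain with Annexin V/7-AAD. Even tolerated lots cause mild cell death.
7. Keep the lots separate in the analysis.

This exposes lot dependence whatever lies behind it. When lots conflict, the first thing to try is titrating each against oxygen consumption and testing myxothiazol, an unrelated complex III inhibitor. Don't side automatically with the majority, as an arresting lot might simply block the complex more fully. When every lot arrests, try a second serum batch and another inhibitor. When none does, confirm respiratory inhibition before calling the cells tolerant.

So put your existing bottle and the new lots into the same run, and report each by lot number before making the complex III claim.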